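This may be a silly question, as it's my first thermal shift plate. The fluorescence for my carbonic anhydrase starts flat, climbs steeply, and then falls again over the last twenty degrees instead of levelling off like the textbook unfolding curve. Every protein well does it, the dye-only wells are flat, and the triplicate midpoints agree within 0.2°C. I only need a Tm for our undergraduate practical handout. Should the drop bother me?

No, that drop is normal for a thermal shift assay. The dye lights up when it binds the hydrophobic surfaces exposed by unfolding. With further heating, the protein aggregates and buries those surfaces, and the dye also fluoresces less. Your flat blanks and tight triplicates show that the assay worked.

Take the Tm from the peak of the first derivative (a trough if your software plots the negative derivative), or trim the data at the fluorescence maximum and fit a Boltzmann sigmoid. Including the falling part would distort the fit.

For the handout, quote the mean with the buffer, pH and heating rate, and show the whole curve with a sentence explaining the drop, because your students will wonder too.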